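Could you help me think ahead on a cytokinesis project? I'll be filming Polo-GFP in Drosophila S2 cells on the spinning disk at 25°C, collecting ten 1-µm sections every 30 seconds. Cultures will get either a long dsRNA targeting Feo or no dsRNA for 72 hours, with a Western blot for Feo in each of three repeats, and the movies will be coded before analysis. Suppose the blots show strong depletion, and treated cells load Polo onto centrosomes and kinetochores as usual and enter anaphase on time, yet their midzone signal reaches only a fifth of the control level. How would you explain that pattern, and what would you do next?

Let's follow one cell. It spends three days losing Feo, then settles onto glass at 25°C, a comfortable temperature for it. It enters mitosis, loads Polo onto centrosomes and kinetochores, and separates its chromosomes on time. Over the next few minutes, Polo needs a new address. Normally Feo, the fly PRC1, gathers with Klp3A on antiparallel microtubule overlaps and helps provide one.

Could our cell be too stressed by then? It receives twenty exposures a minute, but so do the controls. Bleaching or general sickness severe enough to remove four fifths of the signal should also dim the other Polo pools or disturb mitosis. Cells that failed earlier divisions may be large enough to outgrow our stack, but we can spot those, and they are unlikely to explain so large a drop.

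Does it still have a midzone when we measure? This matters more, because Feo also organizes those overlaps, and thinner bundles would hold less Polo. To explain everything, the available overlap would have to fall roughly fivefold. Some loss is likely, especially by telophase, so we should compare cells from early anaphase onward, aligned to chromosome separation.

So we read the pattern as Feo being required for Polo to accumulate at the midzone, while being dispensable for its earlier localization. The likeliest explanation is lost Feo-dependent recruitment, with some contribution from a weakened central spindle, although these movies cannot establish direct binding. Next we film with red tubulin and measure Polo relative to midzone microtubules, checking Pavarotti as a marker of the remaining structure. If Polo is missing from bundles that retain Pavarotti, recruitment is the favored defect, whereas proportional losses would favor a structural one. We then confirm specificity with a nonoverlapping dsRNA or RNAi-resistant Feo, test Feo–Polo association, and follow cells long enough to score cytokinesis failure.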